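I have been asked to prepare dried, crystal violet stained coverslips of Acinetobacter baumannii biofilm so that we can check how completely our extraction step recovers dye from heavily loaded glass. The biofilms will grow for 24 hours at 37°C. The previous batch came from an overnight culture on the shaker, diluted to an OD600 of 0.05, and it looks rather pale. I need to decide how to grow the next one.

Calling this strain a poor biofilm former would be premature. Matching OD sets cell density, but the starter's history carries over, and unshaken starters give much more biofilm on glass at 24 hours. I will leave my starter standing at 37°C for about a day, mix it only at harvest, and dilute it straight to 0.05, with no shaken subculture between. The size of the gain is uncertain, so I will first grow three independent starters each way, matched for age and diluted alike, and compare their blank-corrected staining.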